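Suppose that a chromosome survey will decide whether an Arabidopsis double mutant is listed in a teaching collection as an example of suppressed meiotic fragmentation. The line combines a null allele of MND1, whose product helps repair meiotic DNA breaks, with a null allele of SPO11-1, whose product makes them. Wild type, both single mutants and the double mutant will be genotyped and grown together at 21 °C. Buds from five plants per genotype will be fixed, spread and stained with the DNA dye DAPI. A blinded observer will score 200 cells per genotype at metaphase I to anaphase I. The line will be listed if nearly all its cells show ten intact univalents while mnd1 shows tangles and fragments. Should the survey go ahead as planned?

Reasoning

SPO11-1 acts upstream of MND1, so removing it should remove the breaks that mnd1 cells fail to repair. Without those breaks there are also no crossovers, and the five chromosome pairs should appear as ten intact univalents, as they do in spo11-1 alone.

Residual breakage is the first possible complication, since even a few unrepaired breaks could produce visible fragments. A wild-type meiosis makes roughly 150 to 250 breaks, so a tenth of that activity would be ample. Here, however, the allele is null, and SPO11-2 cannot substitute because both proteins are needed for cutting. Occasional spontaneous damage might affect a few cells, which the criterion of nearly all already allows. More extensive breakage would be seen directly and would rightly prevent listing.

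DAPI could also miss very small fragments, and spreading can overlap chromosomes or pull them apart. Neither is likely to imitate suppression, because mnd1 fragmentation is conspicuous and that mutant is processed alongside the others. The spo11-1 single mutant shows the background level of ambiguous figures, while wild type confirms that five normal bivalents survive preparation. Including anaphase I helps to expose breaks concealed by cohesion at metaphase. Univalents will segregate unevenly and the plants will be largely sterile, but the listing claims only that fragmentation is suppressed.

Sampling is the remaining question, as cells from one plant are not fully independent. With 200 independent cells, an observed proportion of 95% would have a standard error of about 1.5 percentage points. Even if clustering doubled that, it would be tiny beside the expected contrast between mostly intact and mostly fragmented cells. Five genotyped plants per line, common growth conditions and blinded scoring leave little room for one odd plant or the observer's expectations to decide the result.

The survey should go ahead as planned. It directly measures the feature that the collection would advertise, its controls cover the realistic alternatives, and the double mutant is very likely to qualify.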